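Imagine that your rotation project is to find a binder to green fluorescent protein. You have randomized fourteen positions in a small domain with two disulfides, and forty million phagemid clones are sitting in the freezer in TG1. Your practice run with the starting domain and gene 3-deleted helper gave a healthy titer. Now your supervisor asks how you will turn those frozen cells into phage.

Most of you would add helper phage, but that can leave you several logs short, because your practice run never tested the variants. Some may hurt their hosts and spread to other producers through F pili. So purify the library plasmid, and electroporate it into an F-negative strain, such as DH5alpha, that already holds the helper genome. Do that every round. TG1 is still your strain for cloning, titering and recovering binders. Reinfection is only a proposed explanation, and if a small superinfection of your actual library yields well, you needn't switch.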